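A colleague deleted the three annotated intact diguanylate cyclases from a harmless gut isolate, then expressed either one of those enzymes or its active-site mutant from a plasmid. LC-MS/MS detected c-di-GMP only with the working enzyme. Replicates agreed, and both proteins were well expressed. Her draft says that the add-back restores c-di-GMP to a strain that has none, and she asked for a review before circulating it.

The enzyme produces c-di-GMP, but the baseline is undetermined. A dead cyclase can suppress a nearly wild-type pool below detection. She should measure the deletion strain and wild type with empty vector alongside both add-backs, matching inducer, antibiotics and growth phase. The net rise is the active value minus the empty-vector deletion value. If a pool remains, she should examine pseudogenes for catalytic domains surviving beyond premature stops, then test candidates by expression and deletion. Findings vary between labs, so she needs to check both possibilities in her isolate.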